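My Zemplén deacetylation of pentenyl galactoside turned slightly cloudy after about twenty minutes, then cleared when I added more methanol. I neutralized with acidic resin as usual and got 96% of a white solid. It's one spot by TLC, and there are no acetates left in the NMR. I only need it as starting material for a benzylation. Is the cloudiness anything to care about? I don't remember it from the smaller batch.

No, it's nothing to worry about. The deacetylated galactoside is much more polar than the starting material, so most likely a little product or partly deacetylated material came out of solution and redissolved when you added methanol. That happens easily if a larger batch is a bit more concentrated. With 96%, one spot and no acetates by NMR, you can go straight on.

Just get it properly dry before the benzylation, since leftover methanol or water consumes both sodium hydride and benzyl bromide. Coevaporate two or three times with toluene and leave it under high vacuum overnight.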